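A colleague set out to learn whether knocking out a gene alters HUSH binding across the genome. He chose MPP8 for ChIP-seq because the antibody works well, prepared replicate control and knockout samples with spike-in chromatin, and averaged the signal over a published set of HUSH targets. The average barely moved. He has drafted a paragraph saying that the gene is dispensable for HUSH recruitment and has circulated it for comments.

Profile TASOR in both control and knockout cells before drawing this conclusion, preferably through an endogenous tag, since its antibodies are problematic. TASOR defines HUSH, whereas MPP8 also binds chromatin with KRAB zinc finger–TRIM28 complexes. Both can occupy the same published target, so a flat average could hide HUSH loss offset by independent MPP8 gain. Spike-ins and replicates cannot reveal which complex carries the protein.

Next, replace the single average with separate classes. Sort control peaks into those with both proteins and those with MPP8 alone, then split them by TRIM28 occupancy and H3K9me3, keeping LINE-1 and LTR elements apart. Calculate log2(knockout/control) for each protein in each class, and take the HUSH result from TASOR. If TASOR drops while MPP8 climbs at TRIM28-bound LTRs, report HUSH loss with increased independent MPP8 binding. A matching gain at TRIM28-bound, MPP8-only peaks supports that reading.

If no further experiment is possible, the paragraph should describe MPP8 binding by class and say that HUSH occupancy at TRIM28-bound sites is unresolved.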